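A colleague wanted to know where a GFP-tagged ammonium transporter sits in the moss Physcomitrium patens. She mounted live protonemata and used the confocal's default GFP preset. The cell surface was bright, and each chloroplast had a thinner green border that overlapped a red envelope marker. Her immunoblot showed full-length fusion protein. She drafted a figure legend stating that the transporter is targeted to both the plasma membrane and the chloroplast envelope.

The envelope claim is premature. Chloroplast autofluorescence can form a green border under default settings, even though chlorophyll emits mainly red light. Such a border would also overlap the marker, and the blot says nothing about which pixels contain GFP.

She should first image wild-type moss with unchanged power, gain and display scaling. The deciding measurement is then fluorescence lifetime imaging of the tagged line in the green channel, comparing the border with the plasma membrane and the chloroplast interior. GFP typically has a lifetime of 2–3 ns, and chloroplast background usually decays faster, but her own cells should supply the references. If she lacks the hardware, she can unmix spectra against GFP and wild-type chloroplasts.

A border lacking GFP's signature should be treated as autofluorescence. If it carries that signature, the marker overlap becomes useful. Evidence for this artifact is limited and qualitative, so its strength in moss needs measuring. For now, her legend should name only the plasma membrane and describe the borders as possible autofluorescence.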